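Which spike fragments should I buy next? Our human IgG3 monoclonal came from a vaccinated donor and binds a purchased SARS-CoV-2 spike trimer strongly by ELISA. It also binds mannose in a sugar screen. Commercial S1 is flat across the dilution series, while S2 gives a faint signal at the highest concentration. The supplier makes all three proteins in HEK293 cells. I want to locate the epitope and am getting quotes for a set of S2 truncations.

A subunit can test negative even though a domain inside it binds as strongly as the whole trimer. That can happen with S1 and its N-terminal domain (NTD), even when both come from HEK293 cells. The pattern is known from few antibodies and its cause is unsettled, but it means that pursuing only S2 could exclude your answer.

1. Buy standard NTD and receptor-binding domain proteins before any custom truncations. Titrate them together with trimer, S1 and S2.

2. Use control antibodies for each region, preferably two, since each vouches only for its own epitope. Keep yours as IgG3, because an IgG1 version may bind much more weakly.

3. Compare untreated, mock-incubated, PNGase F-digested and denatured, reduced antigen. A signal that withstands unfolding but drops with digestion implicates glycans. Leftover binding may reflect incomplete digestion.

4. Compare ordinary antigen with antigen from GnTI-deficient cells, confirming the latter's lower mass. A drop indicates a need for processed glycans, which is entirely possible for an antibody that binds free mannose.

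5. Knock out every N-linked site in the reactive recombinant domain, one per construct, including the complex-type sites. Divide the area under each mutant's titration curve by the wild-type area. Values below one suggest contacts, and values above one may mean that a shielding glycan was removed. Consult site-specific mass spectrometry data to see whether the candidates carry the expected class.

6. Put the candidate knockouts into the soluble trimer, separately and combined, and test a construct missing the region. This is essential because an isolated domain can offer glycans that the antibody does not need on the trimer. If nothing changes, the fragment result may be incidental or other sites may compensate.

Until then, claim only binding to the isolated domain and a probable glycan contact. If no fragment binds convincingly, map directly in the trimer, since the epitope could span protomers. None of this establishes neutralization, and glycans on virions may differ.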